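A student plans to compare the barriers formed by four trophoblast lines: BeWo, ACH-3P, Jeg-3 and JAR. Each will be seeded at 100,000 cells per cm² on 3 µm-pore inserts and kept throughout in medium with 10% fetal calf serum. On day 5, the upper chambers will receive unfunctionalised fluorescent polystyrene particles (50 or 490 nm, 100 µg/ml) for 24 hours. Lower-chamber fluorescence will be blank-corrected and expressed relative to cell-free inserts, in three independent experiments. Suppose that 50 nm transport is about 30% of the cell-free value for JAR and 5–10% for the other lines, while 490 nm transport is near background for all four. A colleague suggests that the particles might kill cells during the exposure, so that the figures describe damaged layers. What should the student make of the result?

The student should conclude that, under these conditions, JAR forms the leakiest barrier to 50 nm particles, passing roughly three to six times as much as the other lines, and that all four layers hold back 490 nm particles. Killing by the particles is unlikely to explain this.

For the colleague to be right, the particles would have to destroy enough cells within 24 hours to open gaps in the layers. The polystyrene particles that readily do this are those with positively charged surfaces, such as amine-modified beads, which damage membranes. Unfunctionalised polystyrene is generally well tolerated at 100 µg/ml over a day. The 10% serum also coats the particles with protein, further reducing their direct interaction with membranes.

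The pattern of transport fits intact layers too. Patches of lost cells would expose 3 µm pores, about six times the diameter of the larger particles, yet those particles barely cross. This speaks most directly for the wells given 490 nm beads, since the 50 nm beads have about ten times the surface area at the same mass. However, three lines exposed to the smaller beads still restrict their passage to 5–10% of the cell-free value, which is hard to reconcile with general toxicity. A normally well-tolerated, serum-coated material would therefore have to injure JAR selectively. Differences between the lines in junction formation and completeness of coverage are a much simpler explanation.

The student can report the figures as the relative permeabilities of the day 5 layers, with the variation across the three experiments. BeWo, ACH-3P and Jeg-3 are the better choices where a tight barrier to small particles is needed.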